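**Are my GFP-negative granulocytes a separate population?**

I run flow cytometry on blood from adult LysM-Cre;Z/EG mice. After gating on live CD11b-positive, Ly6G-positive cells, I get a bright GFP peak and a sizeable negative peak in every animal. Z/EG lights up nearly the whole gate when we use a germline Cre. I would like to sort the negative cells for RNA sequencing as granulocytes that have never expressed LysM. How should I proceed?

**Best answer**

The usual approach treats GFP-negative cells as never having seen Cre, but that assumes the reporter could recombine when Cre arrived. Your germline control shows only that an allele recombined early stays expressed. Z/EG is randomly inserted and can remain unrecombined, with a methylated promoter, in blood cells that meet Cre later.

Do the first two steps below before paying for sequencing.

1. Cross LysM-Cre to ROSA26-YFP, which has a different locus and promoter. If the negative peak shrinks, Z/EG was undercounting.
2. Test both reporters with another Cre known to act efficiently at the same stage of myeloid development. Also give ROSA26-YFP its own germline control. At your study age, calculate labelled granulocytes divided by all gated granulocytes. A value well short of 100% in either control leaves that reporter's negatives uninformative.
3. Set gates on identically handled Cre-negative blood, and check both reporters by anti-GFP staining, which also detects YFP.
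4. Collect ample events from several mice, keeping results separate by mouse, cell type and reporter. Be suspicious if labelled marrow precursors lack labelled progeny.
5. If the reporters differ, sort the negatives and run genomic PCR for the recombined allele. Finding it means expression or detection failed. Finding only the intact allele still does not prove Cre was absent.
6. Before claiming a distinct ancestry, confirm it with a second driver on the validated reporter and check where Cre is expressed.

Changing drivers alone will not protect you. In the postnatal nose, both P0-Cre and Wnt1-Cre can give green support cells and dark receptor neurons with CAG-CAT-EGFP, yet some of those neurons label with P0-Cre and ROSA26-lacZ.

Not every CAG reporter has such problems, and labs report mixed outcomes, so let the side-by-side crosses decide for your stock.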